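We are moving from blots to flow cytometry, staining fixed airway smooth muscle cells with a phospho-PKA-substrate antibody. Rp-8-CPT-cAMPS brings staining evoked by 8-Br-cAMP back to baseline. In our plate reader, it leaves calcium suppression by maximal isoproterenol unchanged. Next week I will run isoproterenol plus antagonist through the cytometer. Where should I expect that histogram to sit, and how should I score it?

Most people would place it on top of isoproterenol alone, following the calcium result, and count positive cells. Expect it instead to sit between basal and fully stimulated. The antibody sums many substrates in each cell, just as it does on a blot. Calcium suppression may need only a small PKA pool that stays sufficiently active while total phosphorylation falls.

A positive gate could miss that partial drop, so use median fluorescence. Run basal, isoproterenol and analog samples, each with and without antagonist, choosing stimulant doses that stain similarly. Subtract the matching basal value, then calculate inhibition as 1 − (rise with antagonist)/(rise without antagonist).

Next, titrate isoproterenol on both instruments to see how much reserve each readout has. For calcium, report the maximum and the fold shift, 10^(control pIC50 − inhibited pIC50). The curve may move a few fold rightward and still reach its old plateau.

This expectation comes from vascular muscle alone. If your titration reveals little functional reserve, the two assays may agree more closely.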